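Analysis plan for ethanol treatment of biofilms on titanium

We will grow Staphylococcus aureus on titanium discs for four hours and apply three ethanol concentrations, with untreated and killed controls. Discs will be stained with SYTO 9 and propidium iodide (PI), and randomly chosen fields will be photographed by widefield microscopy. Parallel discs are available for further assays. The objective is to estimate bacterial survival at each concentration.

We will first check whether green cells are filled or hollow, using structured illumination microscopy on every treatment and control. SYTO 9 bound at the cell boundary resists displacement by PI. Damaged cells that have apparently lost their nucleic acids can therefore persist as green rings, which widefield counting would record as living.

Scorers will use separate channels to assign cells to I (green interior, no PI), R (red interior, with any rim) or H (hollow green ring, no PI). The primary outcome will be the intact fraction, I/(I+R+H), calculated separately for each concentration.

Widefield green fractions will be reported only as upper limits on survival among imaged cells, and red fractions as lower limits on damage. We will withdraw these limits if red shells around green interiors, suggesting extracellular nucleic acids, are common.

Support for the ring pattern is qualitative and mixed across laboratories, so we will verify it locally. The same cells will be imaged after DAPI, then PI, then SYTO 9, and empty cells should emerge only with the last dye. Conclusions about survival will require colony counts from parallel discs.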